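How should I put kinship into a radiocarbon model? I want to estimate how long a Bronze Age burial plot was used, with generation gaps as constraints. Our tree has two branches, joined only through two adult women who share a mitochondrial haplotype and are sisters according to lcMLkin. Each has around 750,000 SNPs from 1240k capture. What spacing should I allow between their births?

Sisters have long chromosome stretches where they share nothing by descent, while a mother and daughter share one copy everywhere. Look for those stretches before choosing a spacing. lcMLkin estimates only their overall fraction, k0, and can overshoot enough to call a mother and daughter sisters even with data as good as yours. There is no established rate for this mistake, but here it would shift an entire branch by a generation, and radiocarbon ranges may be too broad to expose it.

Impute the genomes one at a time in GLIMPSE and get segments longer than 12 cM from ancIBD. Sisters share about 75% of the autosomal length in numerous pieces, against almost 100% in fewer, longer ones for mother and daughter.

Also graph the proportion of mismatching pseudo-haploid calls by position, smoothing 1 Mb windows until noise is much smaller than a quarter of your unrelated baseline. Extended steps at 50%, 75% and 100% of baseline support sisters. A steady 75% supports mother and daughter.

Use a sibling gap or a generation gap according to what both checks show, letting other relatives determine who the mother is. If type or direction stays uncertain, run each alternative chronology and report them all.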